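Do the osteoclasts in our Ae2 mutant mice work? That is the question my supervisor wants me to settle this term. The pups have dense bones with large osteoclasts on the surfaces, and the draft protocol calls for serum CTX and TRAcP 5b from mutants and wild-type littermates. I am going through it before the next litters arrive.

I'll add a pit assay and let that decide. Experience with Ae2 mutants echoes what is established in Snx10-deficient mice, where CTX can reach about 2.5 times normal despite almost no resorption in culture. The TRAcP 5b ratio might deceive me too, should TRAP secretion also suffer. I need equal precursor numbers from about six mice per genotype, all from spleen if bone crowds out the marrow, differentiated on bone slices. If controls dig well and mutant pit volume per osteoclast is poor, I'll record the cells as defective regardless of CTX.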